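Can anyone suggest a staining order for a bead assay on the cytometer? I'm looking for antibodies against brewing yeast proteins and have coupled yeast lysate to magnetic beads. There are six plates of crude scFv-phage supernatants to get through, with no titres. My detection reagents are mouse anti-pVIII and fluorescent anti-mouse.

Save your first wash until after the primary. Following overnight binding, bring the bead/phage suspension to 1 µg/mL anti-pVIII and shake for an hour. Then spin, rinse once with PBS and apply secondary. Washing earlier can let high-titre nonbinders look convincing through nonspecific sticking. Leftover phage seem to divert surplus antibody, making background less sensitive to yield without erasing positives. This isn't established for yeast lysate, so try both orders with non-displaying phage at 10^8 to 10^10/mL, ideally beside a known binder, and choose the flatter, more consistent background.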